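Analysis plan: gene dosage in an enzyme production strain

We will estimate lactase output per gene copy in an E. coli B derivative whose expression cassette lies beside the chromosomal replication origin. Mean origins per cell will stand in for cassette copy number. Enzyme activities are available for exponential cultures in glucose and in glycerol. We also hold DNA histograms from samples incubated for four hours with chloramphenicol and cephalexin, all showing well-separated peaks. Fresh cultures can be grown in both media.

Copy numbers will come from fresh cultures treated with rifampicin and cephalexin. Although chloramphenicol shuts down translation very quickly, it leaves a longer window for new initiations. The resulting chromosomes are completed, so neither peak quality nor extended incubation protects against overcounting. Inflated copy numbers would make output per copy look too low.

1. We will sample each exponential culture for enzyme activity per cell, and immediately treat a portion with rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together.

2. A parallel portion will receive chloramphenicol (200 µg/ml) and the same cephalexin dose. The drug difference has not been consistent across laboratories, so it needs checking in this strain and in each medium.

3. We will incubate for about four hours, then fix, stain and measure DNA by flow cytometry. Successive samples must show that the histogram has stopped changing, and cell counts must confirm blocked division.

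4. We will require discrete peaks. Doubtful samples will be tested by qPCR for an origin-to-terminus ratio near one. Passing establishes that forks finished, but cannot show when initiation stopped.

5. We will calculate Σ n·f(n), with f(n) the proportion of cells containing n chromosomes. Activity per cell will be divided by the rifampicin value.

6. The chloramphenicol mean divided by the rifampicin mean, minus one, will estimate the excess in each medium. We will also look for cells displaced into higher peaks.

7. Existing data will be labelled as chromosomes per cell after chloramphenicol runout. Given completion and blocked division, they are upper bounds, perhaps a quarter high. We will neither apply a fixed correction nor pool results across drugs.

Rifampicin is the better reference, but is not proven to act instantly and can fail with hyperactive or strongly overproduced DnaA. If initiation continues or peaks remain unresolved, we will report origin-to-terminus ratios from untreated cells, which describe replication but do not give copies per cell.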